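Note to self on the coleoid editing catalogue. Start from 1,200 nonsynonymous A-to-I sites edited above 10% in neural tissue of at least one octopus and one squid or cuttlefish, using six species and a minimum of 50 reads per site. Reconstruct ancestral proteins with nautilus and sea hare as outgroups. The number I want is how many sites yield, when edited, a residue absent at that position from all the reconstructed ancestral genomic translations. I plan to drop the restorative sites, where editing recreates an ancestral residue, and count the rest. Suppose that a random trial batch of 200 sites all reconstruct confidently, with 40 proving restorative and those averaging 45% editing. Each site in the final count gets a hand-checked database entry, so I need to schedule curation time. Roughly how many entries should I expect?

With 40 of 200 sites restorative, 80% remain, which scales to 960 of 1,200. Before scheduling around that, I need to know whether the remainder really is the class I want.

I am comparing edited transcripts in living animals with genomic translations in their ancestors. Sites shared between octopuses and squid or cuttlefish may well have been edited in their common ancestor, so the edited residue could be ancient without ever appearing in my reconstruction. That would matter if I were claiming that these residues were new to the protein. My definition, however, asks only for absence from the ancestral genomic translations. An edited residue either matches one of those, making the site restorative, or matches none and is counted. There is no third class to subtract.

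Uncertain ancestors could leave sites unclassifiable, especially with an outgroup as distant as sea hare, but all 200 reconstructed confidently, so I expect few such cases in the rest. Could the trial sites be better conserved or better covered than the others? They were drawn at random from the same filtered list, so there is no systematic reason for that. The 45% average editing describes how many transcripts are changed at the restorative sites. It has no bearing on my count, because every qualifying site gets one entry whatever its editing level.

That leaves ordinary sampling error, which for 200 sites drawn from 1,200 is about five percentage points either way at 95% confidence. I am therefore confident of roughly 900 to 1,020, and I will schedule curation for about 960 entries.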